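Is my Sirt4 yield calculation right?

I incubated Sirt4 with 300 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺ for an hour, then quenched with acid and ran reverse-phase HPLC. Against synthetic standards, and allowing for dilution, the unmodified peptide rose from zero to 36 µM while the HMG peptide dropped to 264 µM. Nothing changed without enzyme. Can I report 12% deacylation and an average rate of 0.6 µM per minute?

Yes, you can. This enzyme and substrate cause trouble when yield is inferred from nicotinamide release or NAD⁺ loss. HMG peptide stimulates Sirt4 to hydrolyze some NAD⁺ unproductively, so those readouts can exaggerate deacylation even after blank subtraction.

You quantified the deacylated peptide itself, so extra NAD⁺ turnover never enters your calculation, and no correction factor belongs in it. Your substrate loss also matches your product gain. Go ahead with 36 / 300 = 12% conversion and 36 / 60 = 0.6 µM per minute, averaged over the hour.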